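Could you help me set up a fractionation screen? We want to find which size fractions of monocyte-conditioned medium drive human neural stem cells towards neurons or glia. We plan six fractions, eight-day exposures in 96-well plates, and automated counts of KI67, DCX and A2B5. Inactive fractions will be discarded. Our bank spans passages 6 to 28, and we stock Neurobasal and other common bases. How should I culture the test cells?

You will be throwing material away on the word of a living detector. Such a detector's range depends on its medium and its age in culture, and it can register one activity while missing another in the same sample. A fraction containing your differentiation factor could therefore lower KI67, leave the lineage markers alone, and be discarded as a mere growth inhibitor.

With whole monocyte-conditioned medium, Neurobasal/B27 can produce just that pattern. Cells at passages 20–30 can also lose the A2B5 response and about a third of the DCX increase. These are unexplained observations from one line, so confirm the settings before committing your fractions.

Start with the passage 6 stock in KnockOut DMEM/F-12 plus 2% B27, and finish the screen below passage 10. First run unfractionated material at 5%, 12.5% and 25% against matched cell-free medium, comparing a second base with the same batch. Choose the base with consistent replicates and a clear response to a known inducer, and keep every fraction until it has been tested there.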